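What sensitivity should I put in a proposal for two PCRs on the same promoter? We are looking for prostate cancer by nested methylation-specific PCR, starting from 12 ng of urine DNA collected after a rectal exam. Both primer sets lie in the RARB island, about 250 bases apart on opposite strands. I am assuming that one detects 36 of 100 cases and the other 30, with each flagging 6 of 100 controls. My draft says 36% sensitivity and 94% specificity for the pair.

Write roughly 50% sensitivity and 90% specificity, assuming that either assay amplifying counts as positive. Your draft treats the weaker assay's positives as a subset of the stronger one's. However, your targets often lie on separate fragments, and the converted strands are separate templates. When tumor copies are rare, a man can easily be positive at only one. Neither nesting nor the rectal exam eliminates that.

To get the numbers, first treat the assays as independent: 36 + 30 − (36 × 30)/100 is about 55. That is 19 more cases than your better assay finds. Keep about 0.7 of that gain, because both assays depend on the same tumor's shedding, and you reach 49. For controls, independence gives 11.6, and 6 + 0.7 × 5.6 is about 10 false positives.

Label these as forecasts. There is little evidence behind the 0.7, and your pair could overlap much more or be effectively independent. Pilot both on patient urine, which cell line DNA will not mimic, and divide the gain you observe by the gain independence predicts. Keep both if the added cancers are worth the lost specificity.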